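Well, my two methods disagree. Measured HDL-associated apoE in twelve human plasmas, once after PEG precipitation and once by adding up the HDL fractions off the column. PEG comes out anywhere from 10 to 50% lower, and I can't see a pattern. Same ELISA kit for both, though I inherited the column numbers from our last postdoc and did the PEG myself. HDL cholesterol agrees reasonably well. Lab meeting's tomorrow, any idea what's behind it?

My best bet is that the two methods capture different particles. ApoE is concentrated on large HDL that carries little of the total HDL cholesterol and varies widely between people. Losing or misassigning it would shift apoE by a variable amount while cholesterol still agrees.

I'd consider these causes, in order:

- PEG may be bringing down some apoE-rich HDL. It generally spares these particles better than heparin/manganese or dextran sulfate, but recovery depends on concentration and pH. Check your final percentage, then titrate to the lowest that clears apoB.
- The column sum may be too generous. Large HDL overlaps the LDL tail, so an early cutoff counts apoE from apoB particles. Find the postdoc's fraction data, look for apoB in that window, and sum again with a later boundary.
- The samples may have different histories. ApoE moves between lipoproteins with storage and thawing, so compare dates and thaw counts, and repeat on matched aliquots.
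- The ELISA runs may differ. A different calibrator lot would give a fairly constant bias, but PEG interference or summing fractions near the detection limit could vary. Check dilution linearity, spike recovery and both sets of dilution factors.

Tonight, plot the PEG/column ratio against triglycerides, HDL cholesterol and assay date. A bigger gap at high HDL cholesterol suggests loss of large HDL, one at high triglycerides suggests remnant overlap or transfer to VLDL, and clustering by date suggests handling. With twelve samples, treat any trend as a lead.

The deciding experiment is to take three or four plasmas spanning the discrepancy and run each over the column alongside its PEG supernatant, assaying matched fractions together. If the HDL apoE peak shrinks after correcting for dilution, PEG is removing it. If it doesn't, look to the old numbers, storage or assay interference.

Tomorrow, I'd present the result as method-dependent, note that operator and date also differed, and keep the datasets separate until you've run that comparison.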